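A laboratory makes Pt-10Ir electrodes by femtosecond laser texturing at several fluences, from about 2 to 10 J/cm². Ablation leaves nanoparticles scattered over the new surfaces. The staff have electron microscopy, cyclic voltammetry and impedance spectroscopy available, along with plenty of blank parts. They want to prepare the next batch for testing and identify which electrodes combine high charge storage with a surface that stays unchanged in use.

**Question 1. Why is the familiar ultrasonic bath a poor choice?**

It removes useful texture along with the particles. Near 10 J/cm², a single minute in ethanol can detach features as large as 5–10 µm, reducing charge storage and capacitance. What remains still looks richly structured, so inspection afterward misses the loss. CO₂ snow achieves similar stability and usually retains more performance, though it too removes fragments, up to 2–4 µm.

**Question 2. How should the batch be cleaned?**

Fix each part in place and point the snow nozzle at the laser spot, about 30° to the stage. At 2–4 J/cm², texture a segment and then spray it. Near 10 J/cm², also try spraying while lasing, which can work better despite smoothing one pillar face. Expect it to reduce fluence by about a sixth, and measure the transmitted energy.

Most importantly, image matching locations before and after spraying at roughly 1,000×, 5,000× and 20,000×. Size the missing features and use the least aggressive distance and duration that clear the particles. For simultaneous spraying, compare separate parts.

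**Question 3. How is the best preparation identified?**

Give at least three electrodes per condition, uncleaned controls included, 45 cycles in phosphate-buffered saline at 50 mV/s from −0.6 to 0.8 V against Ag/AgCl. Before and after cycling, reconstruct heights from micrographs tilted 0° and 15°. Root-mean-square height and developed area ratio (true area divided by projected area, minus one) should shift much less than in controls. For deep textures near 10 J/cm², reconstruction is unreliable, so compare the images themselves.

Rank the stable electrodes by ∫|I|dt over one cycle and Randles-fit capacitance, each per geometric area. Impedance at 1 kHz discriminates poorly, and uncleaned parts score high partly through unstable particles. Check each fluence yourself, because the penalty varies and evidence is sparse. Gentler sonication, other materials and implanted durability remain untested.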